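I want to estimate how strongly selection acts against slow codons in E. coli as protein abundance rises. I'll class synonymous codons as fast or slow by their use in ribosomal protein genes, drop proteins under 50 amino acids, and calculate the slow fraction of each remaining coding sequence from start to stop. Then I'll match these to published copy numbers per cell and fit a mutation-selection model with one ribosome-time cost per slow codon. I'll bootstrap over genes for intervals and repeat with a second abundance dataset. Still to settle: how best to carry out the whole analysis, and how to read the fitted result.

Make one change before fitting: omit roughly the first 50 codons of each gene, and keep the start-to-stop version only for comparison. Whole-gene counts will probably underestimate selection against slow codons.

The reason is that gene beginnings are also selected for weak mRNA folding, which helps initiation and often favours codons classed as slow, even in highly expressed genes. This would matter little if it shifted all genes equally, but abundant proteins, including ribosomal ones, tend to be short and have few slow codons elsewhere. As a rough illustration, a 120-codon gene with a slow fraction of 0.40 in its first 20 codons and 0.15 thereafter scores 0.19 overall. A long, weakly expressed gene near 0.45 barely moves. The difference in log-odds between them, which is what measures selection, shrinks by nearly a fifth. Neither bootstrapping nor a second abundance dataset would reveal this, because both reuse the same biased counts.

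After trimming, require perhaps 50 informative codons per gene, and exclude Met, Trp and any amino acid without a clear fast and slow distinction. Fit the counts with a binomial model that allows extra scatter between genes, with the log-odds of a slow codon equal to a baseline minus a coefficient times copy number. Bootstrap over genes as planned, and put both abundance datasets on the same total protein scale. Refitting the same genes with 0, 25 and 50 codons removed will show where the estimate settles.

The baseline describes codon use when translational selection is weak. The coefficient gives the population-scaled selection against one slow codon per protein copy, so converting it to ribosome time requires assumptions about effective population size and how ribosome time affects growth. Treat it as an average effective cost within gene bodies, which also includes any selection for accuracy that rises with abundance.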